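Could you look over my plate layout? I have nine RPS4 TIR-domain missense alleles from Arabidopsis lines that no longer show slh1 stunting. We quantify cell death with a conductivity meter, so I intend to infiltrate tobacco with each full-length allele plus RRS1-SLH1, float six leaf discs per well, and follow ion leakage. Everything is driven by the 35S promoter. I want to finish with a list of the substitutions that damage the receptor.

Add wells for each substitution in RPS4 residues 1–250, tagged with C-terminal GFP and expressed without partner or effector. This TIR fragment kills tobacco cells by itself and can expose defects that the overexpressed pair hides. If a damaged receptor still kills fully, even a precise meter will read it as normal.

Take discs expressing the wild-type fragment and GFP alone from the same leaves, and follow leakage as death develops, through about day three. Keep your RRS1-SLH1 series, leaving out wild-type RRS1 because it suppresses autoactivity. Run a separate full-length series with RRS1 plus AvrRps4. Immunoblot both formats before collapse.

List an allele as impaired if leakage reproducibly falls in either format despite normal protein accumulation. Failure in both is strongest, but failure of the fragment alone still counts. Only alleles active in both are candidate passengers.

Whether the fragment also flags changes that plants tolerate is unsettled. Include a known neutral variant if you have one, and check discordant alleles and candidate passengers by crosses.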